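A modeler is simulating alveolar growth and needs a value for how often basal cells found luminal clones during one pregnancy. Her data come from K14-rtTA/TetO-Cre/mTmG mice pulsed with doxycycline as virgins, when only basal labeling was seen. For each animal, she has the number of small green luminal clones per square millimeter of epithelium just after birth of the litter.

Subtract the clone density of never-induced mice, matched for genotype, stage and parity, before fitting anything. This driver can label luminal cells during pregnancy without doxycycline, which virgin glands cannot reveal.

Mean induced density is I = B + P + L, where B is basal conversion, P is luminal labeling during the pulse, and L is leak. Never-induced mice give U = L. Hence I − U = B + P, an upper estimate of B. Without an excess across mice, nothing supports conversion. Evidence on L is thin, so measure it locally, and meanwhile treat the clones as probable leak.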